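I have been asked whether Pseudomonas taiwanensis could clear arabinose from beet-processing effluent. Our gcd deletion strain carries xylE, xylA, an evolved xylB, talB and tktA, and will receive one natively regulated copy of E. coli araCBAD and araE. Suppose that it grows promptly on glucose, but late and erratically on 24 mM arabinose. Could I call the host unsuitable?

That verdict would rest on only the most heavily equipped design. Past an optimum, extra capacity can cost output. Surplus capture beads, for instance, can lower the signal from an RNA assay, possibly by hindering digestion.

My surplus could be the transporter AraE, in which case I would underestimate a usable host. In this background araE can delay growth even in single copy, probably through overexpression on induction, which glucose would not reveal. The araCBAD genes alone can suffice.

Since labs differ on this, I will check before judging the host or raising expression. I will rebuild without araE in the unevolved parent, and follow independent clones of both versions on arabinose for up to a week. Prompt, consistent growth without araE would put the blame on the cassette.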